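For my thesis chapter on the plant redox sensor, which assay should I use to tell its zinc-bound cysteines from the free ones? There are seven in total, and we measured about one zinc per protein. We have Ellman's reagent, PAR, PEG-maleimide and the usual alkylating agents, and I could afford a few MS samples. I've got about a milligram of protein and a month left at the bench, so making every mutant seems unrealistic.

I'd use differential alkylation with LC-MS/MS, because it identifies residues, whereas Ellman's and PEG-maleimide only count them. First check that your protease separates the seven cysteines into usable peptides.

Exchange into degassed, reductant-free HEPES at pH 7, allowing 20 µg per sample. Treat 10 µM protein with 0.5 mM N-ethylmaleimide (NEM) on ice to cap free thiols. Desalt, denature in 6 M urea with 5 mM EDTA and 5 mM DTT, then add 20 mM iodoacetamide for 30 minutes in the dark and digest. Zinc ligands should carry mainly the iodoacetamide label. Ask the facility to search both modifications as variable.

NEM can eject zinc, so first try 1, 5 and 15 minutes. Desalt, measure retained zinc with PAR after denaturation and thiol modification, and choose the longest exposure that preserves it.

Submit native protein, protein pretreated with EDTA, and protein denatured with EDTA before NEM, in duplicate if affordable. Ligands become NEM-reactive when zinc is removed, buried cysteines only after unfolding, and disulfides stay protected throughout, an important distinction for a redox sensor. Check that EDTA really removed the zinc.

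Book the MS now and aim to submit within ten days. If it falls through, PEG-maleimide gels with and without EDTA, plus sequence conservation, will support a count and a tentative assignment.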